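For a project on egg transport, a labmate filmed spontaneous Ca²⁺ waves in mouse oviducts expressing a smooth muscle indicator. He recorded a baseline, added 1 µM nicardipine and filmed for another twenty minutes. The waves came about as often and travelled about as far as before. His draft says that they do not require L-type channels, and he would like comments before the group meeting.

Testing one dihydropyridine at one dose is customary, but it can miss Cav1.3, a relatively insensitive L-type channel. In mouse renal pelvis, isradipine can abolish visible waves that nicardipine spares, although it may do so partly through T-type block. These explanations remain untested, and oviduct may differ. He should run nicardipine, isradipine and the T-type blocker TTA-A2 separately against vehicle, in tenfold increments from 1 nM to 10 µM. Submicromolar suppression by both dihydropyridines would support L-type dependence, whereas isradipine acting alone warrants only "isradipine-sensitive". His present claim should come out.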